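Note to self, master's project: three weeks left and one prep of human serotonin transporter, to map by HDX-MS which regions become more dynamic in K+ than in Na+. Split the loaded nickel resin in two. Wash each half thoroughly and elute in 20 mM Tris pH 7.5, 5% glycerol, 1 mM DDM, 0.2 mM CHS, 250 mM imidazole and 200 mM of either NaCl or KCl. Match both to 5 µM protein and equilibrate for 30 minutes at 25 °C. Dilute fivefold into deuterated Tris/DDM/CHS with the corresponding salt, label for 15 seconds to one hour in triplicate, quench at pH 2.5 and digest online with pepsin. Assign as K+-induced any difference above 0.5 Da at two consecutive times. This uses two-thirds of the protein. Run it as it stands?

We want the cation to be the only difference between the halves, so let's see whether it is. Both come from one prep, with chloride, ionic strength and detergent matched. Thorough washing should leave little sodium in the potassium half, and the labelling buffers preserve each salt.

The cation is then the only difference, but what we would measure is its effect in the presence of imidazole, at 250 mM during equilibration and 50 mM during labelling. We want to claim its effect on the transporter without that additive. Of the four combinations of ion and imidazole, we have the two that contain it and are drawing conclusions about the two that don't. Replicates cannot bridge that gap, and a control in sodium alone would leave the potassium side unknown.

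Nothing in the recipe tells us whether the gap matters, and many additives would be harmless. It is simply an empirical fact about detergent-solubilised serotonin transporter that imidazole increases uptake in some segments in potassium and hardly changes it in sodium. Some of those segments also respond to potassium itself, so we could not fix the map afterwards by striking out suspect peptides.

Measuring all four combinations would expose the bias, but with one prep we do better to spend the protein on the two we care about. We should first dialyse each half cold against its own buffer without imidazole, with detergent and CHS constant. Three changes of 100 volumes will leave well under 1 mM. We then confirm that an aliquot still binds ligand, match to 5 µM and run the planned time course.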